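Why might a protein crystallise on Monday and refuse on Friday? Some proteins exchange slowly between single molecules and pairs, even in a refrigerator. If only the paired fraction crystallises, a good preparation can lose that ability simply by relaxing back into a mixture.

Now take ACE2, an enzyme that nibbles protein ends. Insect cells secrete it perfectly well, yet little is recovered, because the tag used to capture it disappears during culture. The enzyme probably removes the tag itself. These mechanisms differ, but both leave you handling a later form of the material than you intended.

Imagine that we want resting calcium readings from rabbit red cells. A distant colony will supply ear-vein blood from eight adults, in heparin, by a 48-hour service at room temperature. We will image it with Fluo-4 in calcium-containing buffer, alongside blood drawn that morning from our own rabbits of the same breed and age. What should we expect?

The parcel is our refrigerator shelf or culture flask, a place where the sample has days to become something else. Which way will it go? The proteins can't tell us, but human red cells offer a hint. Kept warm in heparin, they deplete their glucose, swell and can read high for calcium, probably because they lack the ATP to expel it. I would suspect brighter cells from the distant rabbits, and a false difference between colonies.

We can separate a protein again just before use, but blood needs protecting from the start. Fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the line and ship at 4°C, clear of the ice packs. For human cells, keeping fuel and membranes seems to beat keeping natural plasma calcium and busy pumps. Even there, results conflict between laboratories, and rabbits need their own test. Hold local blood this way, shaking it occasionally, and compare it with its fresh reading at 24, 48 and 72 hours before ordering a shipment.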